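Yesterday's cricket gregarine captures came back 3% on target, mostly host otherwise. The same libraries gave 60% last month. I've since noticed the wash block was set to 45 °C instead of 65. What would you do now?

I'd recapture from the remaining libraries. Washing at 45 °C leaves loosely bound host material behind, which readily explains 3%.

1. Set the block to 65 °C, verify it with a thermometer in a tube of liquid, and preheat the wash buffer.
2. Repeat last month's protocol, moving quickly so the tubes stay hot.
3. If no uncaptured library remains, recapture yesterday's amplified product with about 8 PCR cycles afterwards. Expect more duplicates and some bias relative to single captures.
4. Check enrichment by host and gregarine qPCR or shallow sequencing before a full run.

If it's still poor, check the hybridization temperature and try fresh buffers, blockers and probes.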